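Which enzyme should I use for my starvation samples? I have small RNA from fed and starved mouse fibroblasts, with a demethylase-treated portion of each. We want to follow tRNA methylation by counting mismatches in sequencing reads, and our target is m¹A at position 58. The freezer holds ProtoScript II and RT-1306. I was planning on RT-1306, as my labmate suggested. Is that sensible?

Go ahead with RT-1306 under its established reaction conditions. Picking it on reputation becomes a problem when people carry that reputation over to a different modification. At m³C, for example, ProtoScript II reads through and misincorporates well despite its M-MuLV ancestry, so an m¹A ranking would mislead you. Your target is m¹A itself, which is exactly what RT-1306 was evolved to read. Divide non-A calls by coverage at position 58, confirm that the signal drops in the demethylated portions, and compare fed with starved cells across replicates.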